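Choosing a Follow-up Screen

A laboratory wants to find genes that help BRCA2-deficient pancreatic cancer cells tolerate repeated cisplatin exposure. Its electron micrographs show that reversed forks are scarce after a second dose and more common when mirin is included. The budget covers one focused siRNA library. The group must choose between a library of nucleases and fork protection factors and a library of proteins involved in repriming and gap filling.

The choice depends on whether reversed forks are destroyed or seldom made, and mirin rescue is compatible with both. Inhibiting MRE11 preserves regressed arms, but it also reduces detectable daughter-strand gaps and may divert forks from repriming into reversal.

Two measurements should precede the purchase. First, assay degradation directly after single and repeated dosing. Pulse with IdU for 20 minutes, follow with CldU plus cisplatin for 60 minutes, and measure IdU length on two-color fibers. The single dose is the positive control and should give mirin-sensitive shortening of about a third. Second, count reversed forks under both schedules without mirin, including isogenic BRCA2-proficient cells, whose reversed forks are protected. Replicate well, since their response is modest. Score internal gaps throughout and verify them with S1 nuclease.

Choose the nuclease library if repeated dosing gives short tracts and low reversal, both corrected by mirin. Choose the repriming library if tracts remain intact, gaps increase and proficient cells also lose reversal. Because this reasoning rests on few cell lines and fibers overlook short resection, first confirm that PRIMPOL depletion restores degradation.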